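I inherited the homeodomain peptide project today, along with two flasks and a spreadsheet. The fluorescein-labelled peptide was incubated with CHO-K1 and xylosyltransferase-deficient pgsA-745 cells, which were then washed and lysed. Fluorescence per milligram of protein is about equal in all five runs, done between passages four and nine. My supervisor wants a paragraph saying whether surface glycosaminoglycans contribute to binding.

Numbers like these can arise in two quite different ways, even after background is excluded. The peptide may not need glycosaminoglycans (GAGs), or the mutant flask may contain cells that make them. Lysis pools everything, so a parent-like fraction f leaves me only (1 − f) of the real difference in means. Such cells can become the majority within weeks, which makes the early passages little comfort. Five runs from one stock would all share the fault.

How often this happens is not well established, so I have to look at my own cells. My priority is a fresh binding run with heparan sulfate (HS) staining on the same harvest. I'll give both lines an hour in medium after trypsin, then use 10E4, a viability dye and a secondary-only tube. Any positive population in the mutant's flow histogram gives me an estimate of f.

If there is none, and the parent stains well, I can take equal binding above background as support for HS independence in this assay.

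Otherwise, I'll dilute to 0.5–1 cell per well, check by microscope for single colonies, and stain around twenty clones. I want one negative clone and one positive sibling, frozen early and restained whenever I use them.

I'll then bind the peptide to that pair on ice and read it on the cytometer. Each median gets its own unstained median subtracted, and positive minus negative estimates the GAG-dependent binding.

As a cross-check, I'll add heparin with the peptide, beginning at 0.03–3 µg per 100,000 cells, with hyaluronan as the unsulfated comparison. Inhibition by heparin alone would point to sulfated GAGs. No inhibition would leave weak recognition possible.

This peptide is cationic, so I expect some residual binding. I can only call that HS-independent, since 10E4 tells me nothing about other GAGs, sialylated glycans or sulfated lipids. Today's paragraph will say that the existing runs are inconclusive.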